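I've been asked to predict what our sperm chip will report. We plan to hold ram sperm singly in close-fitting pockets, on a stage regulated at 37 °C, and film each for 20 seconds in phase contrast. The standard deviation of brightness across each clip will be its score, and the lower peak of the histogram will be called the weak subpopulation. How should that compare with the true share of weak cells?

Chilling is the obvious worry, but the regulated stage covers it. What bothers me is that one brief look assigns each individual a permanent label. If activity comes and goes, such labels partly record when we happened to look.

Motile bacteria in snug traps pass through long slow spells. I don't know whether these sperm do, and a bacterial explanation involving flagellar bundles wouldn't carry over. If they do, I expect the chip to exaggerate the weak share and make good samples look poor.

I'll therefore classify from time courses. I'll film for a few minutes and compute the standard deviation in sliding windows, starting at 5 seconds, relative to an empty pocket. Any cell that shows both levels would reveal switching. Given two modes, I'll set a threshold between them and report persistently slow, switching and persistently fast cells, with the observation time. Only the first group gets called weak.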